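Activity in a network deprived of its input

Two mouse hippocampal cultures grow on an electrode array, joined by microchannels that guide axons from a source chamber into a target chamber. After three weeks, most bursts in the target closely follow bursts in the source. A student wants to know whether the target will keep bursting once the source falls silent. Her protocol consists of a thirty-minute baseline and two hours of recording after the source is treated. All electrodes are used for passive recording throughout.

Apply 1 µM tetrodotoxin (TTX) to the source chamber in the usual way.

The choice would be different if the student were stimulating axons in the channels. TTX can apparently seep far enough to disable the stimulated segments, even against a counterflow, so such experiments call for upstream CPP and CNQX, which block glutamate receptors and spare conduction. This student only records spontaneous activity. Nothing she measures requires the connecting axons to remain excitable, and silencing them serves her purpose. TTX also stops the intrinsic firing that receptor antagonists would leave behind.

After the baseline, add the drug and keep the target's fluid level about 2 mm above the source's, so that flow opposes its spread. Discard the first 20 minutes after handling, and run a sham medium exchange as a control. Confirm that the source is silent, then compare the target's burst rate and spikes per burst with baseline and sham. Analyze large and small bursts separately, since pooling can conceal changes. Continued bursting shows that the target can generate activity without spikes from the source.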